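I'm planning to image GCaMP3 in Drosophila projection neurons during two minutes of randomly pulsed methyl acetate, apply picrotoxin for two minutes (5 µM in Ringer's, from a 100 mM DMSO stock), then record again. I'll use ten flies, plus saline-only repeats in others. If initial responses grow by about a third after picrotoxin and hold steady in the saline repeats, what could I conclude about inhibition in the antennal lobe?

I'll follow the drug from the stock first. Going from 100 mM to 5 µM is a 20,000-fold dilution, leaving 0.005% DMSO. The saline repeats lack that solvent, but I would expect it to matter only at tens of times this concentration, so it is an implausible explanation.

Next, picrotoxin must diffuse into the tissue. Two minutes may give only a partial block of GABA-A receptors, while GABA-B signalling remains and glutamate-gated chloride channels are probably affected less. That would understate total inhibition without creating an increase.

Finally, activity becomes calcium, then fluorescence relative to baseline. Bleaching, adaptation or drift could alter that ratio, but the steady saline repeats argue against anything approaching a third. GCaMP3 is nonlinear, though, so I cannot translate the increase directly into spikes.

I would conclude that picrotoxin-sensitive inhibition, most likely through GABA-A receptors, normally restrains the initial projection neuron response to methyl acetate, and that reducing it raises the calcium signal by about a third. Antennal lobe local neurons are the likeliest source, although bath application cannot show whether they act on projection neurons directly, on receptor neuron terminals or through other cells.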